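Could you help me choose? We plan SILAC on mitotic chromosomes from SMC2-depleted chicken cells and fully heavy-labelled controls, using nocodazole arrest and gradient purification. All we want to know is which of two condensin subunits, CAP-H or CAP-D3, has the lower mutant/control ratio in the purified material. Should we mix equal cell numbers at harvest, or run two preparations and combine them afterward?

Incomplete labelling needn't concern you, since your controls are fully heavy. Purification after mixing could matter more, because a population that survives it poorly reads low throughout. Condensin-depleted chromosomes are under-recovered by about half, probably because they are fragile. Measuring how much protein each chromosome loses therefore takes separate isolation and equal DNA mixing before histone H4 normalization.

To mislead you, though, that loss would have to change the order of two ratios from one mixture. Both subunits travel on the same recovered chromosomes, so both ratios carry the same recovery factor, and halving two numbers leaves the smaller one smaller. Mix at harvest, run one preparation per replicate, and report the ranking.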